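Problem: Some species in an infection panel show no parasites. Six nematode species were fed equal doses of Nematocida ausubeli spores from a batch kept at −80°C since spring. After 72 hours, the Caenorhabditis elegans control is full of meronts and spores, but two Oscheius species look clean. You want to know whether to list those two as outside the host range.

This pattern arises in two ways: the species resists infection, or it is barely susceptible and the spores have weakened. Storage at −80°C can erase infectivity for a marginal host while the same batch still infects C. elegans, so your control cannot separate the explanations.

Remedy: Keep the positives, and repeat the negatives with spores that have never been frozen.

1. Have larvae ready, then purify spores from live cultures, filter out worms and eggs, count, and plate that day.
2. Dose at least two strains per species equally. Include a higher dose, a permissive host, and spore-free plates.
3. Score meronts and spores after about 72 hours at 23°C, rechecking negatives at 120 hours.

List a species infected only by fresh spores as weakly susceptible. Otherwise, write "no infection detected" and give the conditions and counts.

Evidence for this storage effect is thin, and its speed is unknown. To check your own stock, test one preparation before and after storage, at identical doses, on the least susceptible strain it infects when fresh.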